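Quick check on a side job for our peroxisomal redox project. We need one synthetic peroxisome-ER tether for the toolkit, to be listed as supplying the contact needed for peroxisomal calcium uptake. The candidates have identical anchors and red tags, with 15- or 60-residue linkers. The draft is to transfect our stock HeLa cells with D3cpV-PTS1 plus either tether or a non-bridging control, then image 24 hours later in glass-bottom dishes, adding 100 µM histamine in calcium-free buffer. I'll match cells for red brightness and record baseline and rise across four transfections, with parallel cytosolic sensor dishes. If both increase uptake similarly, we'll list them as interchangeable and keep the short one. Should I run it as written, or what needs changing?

The listing says that the tether supplies a needed contact, so I have to ask what contact these cells lack. Stock HeLa cells already hold many peroxisomes against the ER, largely through ACBD5 binding VAP proteins. Both candidates would be working on top of that, and an increase over the non-bridging control would show enhancement of an existing route.

Could that make two different tethers look alike? Fifteen residues span about 5 nm at full stretch, while sixty allow considerably more room. Depending on the anchors, the short one might create a gap too tight for bulky IP3 receptors. It could still raise uptake by holding peroxisomes where native tethers form working junctions nearby. The long one might form a working junction itself. I could then see equal rises and keep precisely the construct that fails when someone needs it to replace a missing contact. Matching red brightness controls expression but cannot separate those cases. Removing the main native tether can.

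I am less worried about the measurement. Calcium-free buffer makes internal stores the source, and the parallel cytosolic dishes should reveal altered release. Recording baselines exposes a shifted resting level, and identical red tags at matched brightness should contribute similar optical interference. Four transfections are reasonable for spotting a large difference. Strong histamine stimulation might let bulk cytosolic calcium reach peroxisomes regardless of contact, but comparing cells with and without the native tether addresses that as well.

I would run this as a rescue in ACBD5-knockout HeLa, with the same three constructs and stock cells as the reference. I would call the tethers interchangeable and keep the short one only if knockout lowers uptake and both restore it similarly. Failure of the short linker is an unproven risk, but I am confident stock cells alone cannot justify the listing.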